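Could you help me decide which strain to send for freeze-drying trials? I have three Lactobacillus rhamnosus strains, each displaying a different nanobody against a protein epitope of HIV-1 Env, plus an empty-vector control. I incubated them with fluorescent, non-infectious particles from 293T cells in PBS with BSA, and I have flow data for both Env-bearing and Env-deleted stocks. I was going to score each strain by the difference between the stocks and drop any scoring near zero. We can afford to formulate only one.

Hold off on dropping anything, because that score could reject a working strain. Env-deleted particles can cling to lactobacilli more than Env-bearing particles do, so you may be subtracting too much. Their 293T glycoproteins probably bind bacterial lectins, and BSA will not prevent that. I would base the choice on a fresh run.

1. Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA to compete for the lectins.
2. Match your stocks by p24 and test both on all four strains, with and without sugar. Use 3 × 10⁷ cells per tube for 4–5 hours at 4°C, then wash, fix and read.
3. Look for Env-deleted binding to fall, perhaps fivefold, while Env-bearing binding to good display strains barely moves. The evidence is limited, so this comparison matters. Titrate the sugar if background stays high.
4. Rank the candidates by their Env-bearing signal in sugar minus that of the empty-vector strain in the same buffer.
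5. Stain the display tag, since a low score may reflect few displaying cells.

Send the strain that leads consistently across independent cultures.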